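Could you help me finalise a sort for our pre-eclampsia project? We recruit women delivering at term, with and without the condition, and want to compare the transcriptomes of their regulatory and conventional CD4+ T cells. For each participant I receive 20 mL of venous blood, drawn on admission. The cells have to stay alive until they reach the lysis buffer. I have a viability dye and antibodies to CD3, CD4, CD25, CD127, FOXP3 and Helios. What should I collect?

Collect CD25-high CD127-low cells as Tregs and CD25-low CD127-positive cells as conventional, using the reagents you already own.

Those definitions become unreliable when the cells come from decidua. Some Tregs in that tissue are CD127-positive, so they are better captured as CD25-high CD26-low. The decidual comparator should also cover all CD25-low/intermediate cells, since its PD-1-high FOXP3-negative members are probably conventional effectors. Reports on that approach are not uniform, and you would have to test it against FOXP3 and Helios if you ever added tissue. Your material is venous blood, so the standard gates apply.

1. Isolate mononuclear cells by density gradient, keeping the delay after collection similar for both patient groups.
2. Stain with the viability dye and for CD3, CD4, CD25 and CD127. Prepare compensation controls and fluorescence-minus-one controls for CD25 and CD127.
3. Select lymphocytes, singlets, live cells and then CD3+ CD4+ events.
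4. Plot CD25 against CD127 and draw the two gates, leaving space between them.
5. During setup, fix a surface-stained spare sample and stain it for FOXP3 and Helios. The share of gated cells that are double-positive is your Treg purity. The share of all double-positive CD4+ cells that fall in the gate is your recovery. Use both figures from several women to settle the boundaries.
6. Sort both populations into lysis buffer, applying the same gating rules to cases and controls.
7. Sort a small extra portion of each into staining buffer and repeat the intracellular stain to document what you collected.
8. Balance cases and controls across extraction and library batches.

You can book the sorter with the panel as it stands.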